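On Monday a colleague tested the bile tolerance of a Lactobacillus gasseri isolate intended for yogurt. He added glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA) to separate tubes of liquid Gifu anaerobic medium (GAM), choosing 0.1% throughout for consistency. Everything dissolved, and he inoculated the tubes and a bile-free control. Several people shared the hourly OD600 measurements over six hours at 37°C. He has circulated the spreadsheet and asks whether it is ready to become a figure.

Repeat the GDCA arm at 0.05%, with a fresh control, before drawing the figure. A GAM culture containing 0.1% GDCA can congeal as incubation proceeds, however normal it looked initially. The spreadsheet will not reveal whether the later cuvettes received representative samples. Ask those who took them, and withdraw any values obtained from thickening broth. Such values could be too high or too low, and neither blanks nor colony counts would recover them.

The GCA, TCA and TDCA concentrations are fine. Although TDCA and GDCA are both built on deoxycholate, TDCA cultures can still be followed at 0.1%.

Because there is little evidence on when or why the medium sets, precede the repeat with a full-length pilot. Check hourly that tubes with and without cells still pour and pipette, and go below 0.05% if necessary.

For the figure, show blank-corrected OD600 as a percentage of the simultaneous control, label it relative turbidity, and state each dose. A direct toxicity comparison needs an additional set with all four near 1 mM.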